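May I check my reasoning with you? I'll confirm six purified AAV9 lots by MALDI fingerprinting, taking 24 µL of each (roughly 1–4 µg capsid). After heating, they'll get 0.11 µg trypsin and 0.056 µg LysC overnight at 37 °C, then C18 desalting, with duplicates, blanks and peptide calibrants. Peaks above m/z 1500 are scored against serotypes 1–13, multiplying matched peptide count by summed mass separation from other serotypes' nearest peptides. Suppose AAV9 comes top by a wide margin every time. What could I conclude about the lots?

The first consideration is whether fixed amounts of enzyme treat the lots differently. Across 1–4 µg of capsid, the trypsin-to-protein ratio runs from about 1:9 to 1:36, and LysC from about 1:18 to 1:71. All are workable for overnight digestion of heat-opened capsids. The proteases also digest themselves, but those peaks appear in the blanks. Even 1 µg supplies roughly 16 pmol of capsid protein, so substantial losses to tubes and C18 would still leave far more than the femtomoles MALDI needs. Low input may lose weak peaks, and high input may add a few chance matches, but changing the call would require losing most AAV9-specific peptides or gaining a coherent set from another serotype. A fourfold range is unlikely to do either, and consistently wide margins indicate that it has not.

Handling also leaves its marks. Heat and overnight incubation can oxidise methionine and deamidate asparagine, while C18 removes salts but can retain very hydrophobic peptides and carry formulation surfactant into the eluate. These effects shift, remove or suppress some peaks. Because the score rewards mass separation, one accidental match to a distinctive peptide could count disproportionately, but it would hardly outweigh multiple real matches in every digest. Serious surfactant interference would show as a polymer ladder with poor scores, and a shared reagent contaminant would show in the blanks.

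With clean blanks and good calibration, the reasoning holds: all six lots are confirmed as AAV9 by capsid fingerprint, relative to serotypes 1–13. This identifies the predominant capsid. It does not exclude a minor admixture or a closely related engineered variant absent from the library, and it does not measure titre, genome identity, full-to-empty ratio or potency.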